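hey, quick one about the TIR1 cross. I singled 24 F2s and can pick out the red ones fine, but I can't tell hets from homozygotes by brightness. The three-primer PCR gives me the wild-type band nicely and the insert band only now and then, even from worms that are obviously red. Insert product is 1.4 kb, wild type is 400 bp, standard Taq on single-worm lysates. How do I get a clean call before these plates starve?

Score the F3s for red, which settles it without PCR. Your short wild-type product is probably outcompeting the insert.

1. Check 20 to 30 progeny per red F2, once old enough to express the marker. Homozygotes give all red, while hets give about a quarter dark. Expect a third of red F2s to be homozygous.
2. Chunk candidates to fresh plates now. Starved plates will also recover, so you won't lose the lines.
3. Confirm with separate wild-type and insert reactions on about ten pooled F3s, using 35 cycles and a 90-second extension. Include N2 and the TIR1 parent. Homozygotes give only the insert band.

If the insert stays unreliable, redesign a primer for a 250 to 600 bp junction product. Remember to genotype your degron allele too, if it's segregating.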